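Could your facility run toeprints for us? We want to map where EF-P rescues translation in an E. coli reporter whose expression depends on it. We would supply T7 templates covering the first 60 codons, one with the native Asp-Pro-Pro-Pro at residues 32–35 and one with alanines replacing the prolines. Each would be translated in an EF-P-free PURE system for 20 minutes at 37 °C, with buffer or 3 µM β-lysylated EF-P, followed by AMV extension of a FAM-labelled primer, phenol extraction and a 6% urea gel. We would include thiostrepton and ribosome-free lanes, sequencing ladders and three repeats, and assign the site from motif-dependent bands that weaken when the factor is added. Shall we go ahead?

A toeprint needs ribosomes to remain in place long enough to stop reverse transcriptase, and a polyproline pause is less permanent than an antibiotic arrest. A weak pause could therefore escape detection. However, Asp-Pro-Pro-Pro should be a strong stalling context, and a PURE reaction at 20 minutes should still be loading ribosomes onto it. The system lacks both EF-P and the tmRNA rescue machinery that might clear them. Your added factor carries the β-lysine needed for activity, and 3 µM is roughly comparable to the usual ribosome concentration.

The geometry also looks workable. With a proline codon in the P site, extension should stop roughly 16 nucleotides downstream of its first base, around nucleotides 112 to 120 of the coding sequence. That leaves roughly 60 nucleotides for priming and extension, giving a product that a 6% urea gel can place against your ladders. Queued ribosomes should cause little confusion, because the enzyme approaches from the 3′ side and meets the leading ribosome first. Ribosomes reaching the end of the template could reduce priming, but that would dim the full-length product too, whereas rescue should weaken the stall band selectively.

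RNA structure can also stop AMV, and the alanine substitutions could alter that structure. The ribosome-free lanes address this, and such stops would not normally respond to EF-P. Thiostrepton should hold ribosomes at the start, confirming initiation and showing which downstream bands require elongation. Demanding both motif dependence and relief by EF-P therefore makes a false assignment unlikely, even if the signal spans two adjacent codons.

Yes, let's go ahead as planned. Your controls cover the plausible artefacts, and I am fairly confident the experiment will locate an EF-P-sensitive stall at this motif if one is present.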